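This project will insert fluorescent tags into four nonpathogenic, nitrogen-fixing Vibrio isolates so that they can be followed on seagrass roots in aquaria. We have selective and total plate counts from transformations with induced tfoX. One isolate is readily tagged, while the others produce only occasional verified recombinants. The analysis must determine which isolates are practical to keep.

No isolate will be excluded or scheduled for nuclease deletion until tfoX-qstR co-expression has been tested. DNA uptake also requires QstR, so tfoX alone can make a usable host look poor. Replicates carrying empty vector, tfoX or both genes will receive equal amounts of donor. We will compare log(resistant colonies/viable cells), listing zero counts as below detection. A large gain with both genes will suggest QstR limitation. Little change is expected in the readily tagged isolate. Because support for rescue is limited, each isolate will be judged on its own response.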